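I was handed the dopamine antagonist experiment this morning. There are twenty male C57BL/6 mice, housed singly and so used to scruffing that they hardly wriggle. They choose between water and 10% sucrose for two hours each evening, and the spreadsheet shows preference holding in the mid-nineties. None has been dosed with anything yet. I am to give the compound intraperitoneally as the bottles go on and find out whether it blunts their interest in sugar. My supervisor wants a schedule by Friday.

The usual schedule would be to dose on Monday and compare with this week's numbers, but that confounds the drug with the first injection. Scruffing practice doesn't cover the needle. An unfamiliar injection, even of saline, can make mice drink extra water while taking about as much sucrose as ever. Stress is the likely reason, though that is unproven.

Preference is 100 × sucrose / (sucrose + water). If a mouse takes 2 mL of sucrose and almost no water, another half milliliter of water costs it nearly twenty points. I could easily call that anhedonia, or lose a real drug effect underneath it. So I'll ask for about two weeks.

First, I'll record four uninjected sessions, logging each bottle separately to get the normal ranges. I'll subtract drip from bottles on an empty cage, since a few drops matter when water intake is so small.

Next, everyone gets a real vehicle injection immediately before the session, every day up to dosing. That means booking weekends. Monday, Wednesday and Friday would be easier, but with gaps the extra drinking can return at each injection, whereas it tends to fade over several daily sessions. The evidence is thin, and the number of injections may matter as well as their spacing, so I'll plot our own response as we go.

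Water on injected days decides when we start. I want three sessions running with water and preference back in their uninjected ranges, which is only a rule of thumb. If water stays high, I keep going. Steady sucrose, steady total intake or a normal day without injection won't show that they are ready.

The last vehicle sessions become my baseline, and half the mice stay on vehicle on the drug day. I'll examine both volumes before the ratio. If water jumps in both groups, I'll habituate longer and retest. A lower percentage with sucrose intact won't justify claiming reduced reward.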